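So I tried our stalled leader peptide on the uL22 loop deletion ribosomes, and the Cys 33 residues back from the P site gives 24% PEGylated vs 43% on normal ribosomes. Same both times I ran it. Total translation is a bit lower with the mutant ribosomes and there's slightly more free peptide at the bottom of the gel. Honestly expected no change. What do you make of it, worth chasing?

Yes, it's worth one round of controls. A repeated 19-point drop is sizeable, but my first suspicion is that you're comparing different mixtures of complexes. The uL22 loop helps several leader peptides arrest, and the extra free peptide hints at weaker stalling or less stable complexes. Lower translation alone shouldn't change a percentage.

Pellet both through sucrose, label equal amounts, and count only the tRNA-attached bands on a neutral gel. Include an aliquot of each labelled in SDS, which should give equally high values. If the gap disappears after cleanup, it came from released material or the reaction mix. If it persists in SDS, suspect oxidised cysteine and reduce before pelleting.

Next, toeprint both, because ribosomes paused a few codons earlier, or queued behind the stall, would hold the cysteine further in. If the positions differ, use an mRNA truncated at the normal stall site to force the same length.

If the gap survives with the same stall position, you probably have a real change in the chain's path or compaction. That is plausible, since the deletion widens the constriction, but less labelling needn't mean more compaction. Residue 33 may already be outside, where labelling can plateau lower for an extended chain, so one position can't give the direction. I'd then scan cysteines at 20, 25, 30, 35, 40 and 45 on both ribosomes and find where each series falls to half its own plateau. A boundary nearer the P site suggests a more extended chain. Run a non-stalling variant on truncated mRNA alongside to see whether the effect is specific to your arrest sequence.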